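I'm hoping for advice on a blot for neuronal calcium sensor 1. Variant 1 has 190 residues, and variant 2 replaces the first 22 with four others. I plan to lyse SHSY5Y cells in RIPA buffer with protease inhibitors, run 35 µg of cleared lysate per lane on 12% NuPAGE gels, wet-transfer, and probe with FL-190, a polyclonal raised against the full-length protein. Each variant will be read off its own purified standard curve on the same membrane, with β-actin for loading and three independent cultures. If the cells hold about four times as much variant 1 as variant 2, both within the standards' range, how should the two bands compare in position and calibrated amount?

Replacing the first 22 residues removes the N-terminal myristoylation site that helps anchor variant 1 to membranes, which raises the question of whether the two forms will be extracted equally. For variant 2 to go missing, it would have to resist RIPA and pellet during clearing. However, it is a small protein that retains the EF-hand core, and losing the lipid anchor should make it more cytosolic. RIPA releases both cytosolic and membrane-associated proteins well, and you have protease inhibitors present, so selective loss is unlikely.

Variant 2 has 172 residues and should run at roughly 20 kDa, just below variant 1 at roughly 22 kDa. A well-run 12% gel should resolve them as a close doublet, with the purified standards marking each position. The polyclonal may recognise variant 2 somewhat less strongly because it lacks the N-terminal epitopes, but the separate standard curves correct for that and for differences in transfer. Expect a stronger upper band and a fainter lower one, with calibrated amounts of about 4:1.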